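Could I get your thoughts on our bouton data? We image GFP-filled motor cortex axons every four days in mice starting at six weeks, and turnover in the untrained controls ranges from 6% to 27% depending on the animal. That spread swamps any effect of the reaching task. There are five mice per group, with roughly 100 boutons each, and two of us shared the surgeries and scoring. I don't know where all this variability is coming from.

My best bet is scoring differences on top of sampling noise. With 100 boutons and true turnover of 15%, chance alone gives roughly 8% to 22%, which covers much of your spread.

Plot turnover by scorer and surgeon, then both rescore the same coded stacks from your highest and lowest mice.

- If you disagree, it's scoring. Set shared criteria, such as a bouton appearing above three times backbone brightness and being lost below 1.3 times, and have one blinded person score each complete series.
- If you agree but a few axons drive the high values, it's axon sampling. Axons rich in terminaux boutons can be much more dynamic, so compare like types and sample ten or more per mouse.
- If turnover follows the surgeon or image quality, suspect inflammation or clouding. Standardize the surgery, wait three to four weeks before baseline, and exclude poor sessions by a fixed rule.

Whichever you find, aim for 300 to 500 boutons per mouse, starting with unscored axons in your existing stacks. Next time, collect two baseline intervals so each mouse serves as its own reference, keeping age-matched controls because turnover is still falling at six weeks. If the spread persists, use it to recalculate group size, as five will only reveal a large effect.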